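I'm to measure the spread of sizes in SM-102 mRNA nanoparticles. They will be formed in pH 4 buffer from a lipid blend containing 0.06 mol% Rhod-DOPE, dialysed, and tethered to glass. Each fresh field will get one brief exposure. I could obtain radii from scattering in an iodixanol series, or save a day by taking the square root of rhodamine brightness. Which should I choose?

Bleaching is the usual objection, but one brief exposure gives it little opportunity.

What concerns me more is letting a dye conjugate represent a native surface component. Adding a reporter changes what a molecule sticks to or fits against, and so where it ends up. Some bacterial proteins enter host cells efficiently with an enzyme attached at one end but not the other, possibly through masking or misfolding.

My conjugate is an anionic lipid, meeting SM-102 while that is cationic. If it is carried inside, square roots will exaggerate the spread, and I could reject an acceptably uniform preparation.

With MC3, premixed Rhod-DOPE reports volume, probably because it is swept into the core as RNA is, and cargo/rhodamine is almost independent of size. For SM-102 I can only suspect this, so I'll choose scattering. I'll record in 0–30% iodixanol, normalize to silica beads, and correct for any evanescent decay. Then I'll fit log rhodamine against log radius: 3 means volume and 2 means area. A labelled PEG-lipid batch will be my area control.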